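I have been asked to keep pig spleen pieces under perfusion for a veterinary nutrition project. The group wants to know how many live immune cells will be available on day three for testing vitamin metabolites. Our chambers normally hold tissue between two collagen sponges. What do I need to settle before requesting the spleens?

The mount can determine how many immune cells a perfused piece keeps. Human tonsil and adenoid leak cells and lose viability between sponges, and they fare better in 0.5% agarose. That gel also sustains lymph node, and it admits enough anti-CD19 CAR T cells to lower B cell numbers in roughly two days. Its advantage is established only for tonsil and adenoid in one device at one flow rate, so pig spleen needs its own comparison.

I'll request at least three animals, count fresh pieces from each, and divide equal-sized pieces between the mounts. Each gel chamber gets four 3 mm cubes in 300 µL of 0.5% agarose at 40 °C, left to set. Flow and medium must match.

On day three I'll count live cells per piece, since sampling the medium would miss cells caught in the mount. That will reveal loss without explaining it. If both mounts fall far below fresh tissue, I'll revisit handling and flow. Otherwise I'll adopt whichever keeps more live cells, and stay with sponges if they tie.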